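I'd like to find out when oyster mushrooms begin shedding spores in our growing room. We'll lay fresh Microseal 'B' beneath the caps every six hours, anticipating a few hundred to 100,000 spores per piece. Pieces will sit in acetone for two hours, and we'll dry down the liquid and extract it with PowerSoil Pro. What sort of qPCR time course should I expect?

Your curve will reflect two things, how much lands on the collector and how much you retrieve from it. A retrieval step that loses a modest, steady fraction preserves a trend, but one that loses almost everything flattens it. Since you keep only the acetone, shedding could seem to begin late, or never.

I would be prepared for no amplification throughout. Soaking spores off this film in acetone or ethanol and extracting the residue can forfeit the entire signal, though the mechanism is unresolved. Bead-beating the film gives about as much DNA as adding spores directly. That requires an adhesive that stays in one piece, which yours does.

Skip the soak, and place a loosely folded 3 × 1 cm piece in the bead tube with 800 µL of lysis buffer. Give it three 45-second cycles at 4.5 m/s, chill it, and repeat. Because spore types may differ, first dry a tenfold series from a spore print onto film, and extract it beside matching aliquots without film. The two should roughly agree, and the lowest load that amplifies reliably tells you how small an onset you could detect.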